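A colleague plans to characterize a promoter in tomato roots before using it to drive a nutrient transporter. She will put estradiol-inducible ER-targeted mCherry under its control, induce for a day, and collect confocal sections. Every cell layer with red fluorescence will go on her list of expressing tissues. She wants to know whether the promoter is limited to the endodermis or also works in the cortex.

A cell can be red without expressing the reporter. In Arabidopsis roots, one estradiol-inducible ER-mCherry cassette gives neighboring cells a weak nuclear and cytoplasmic halo. Whether tomato does this is unsettled, but a halo here would wrongly put the cortex on her list.

She should drive ER-targeted CFP from the same promoter, choose a line with clearly induced CFP, and count only cells with clear ER signal. Untransformed roots imaged at identical settings will define background. If she keeps mCherry, she should take thin sections through dim nuclei at increasing distances from the bright cells, exposing for the dim ones. An ER network or perinuclear ring above background counts, allowing for protein inherited through division. Diffuse signal alone stays unassigned.

Is CFP certain to solve it? No. It is detected only in the source cells in Arabidopsis, but the two reporters may differ in sensitivity, and autofluorescence can hide faint CFP. She should inspect the dim tomato cells in the same way, and list the cortex only if it shows clear ER signal.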